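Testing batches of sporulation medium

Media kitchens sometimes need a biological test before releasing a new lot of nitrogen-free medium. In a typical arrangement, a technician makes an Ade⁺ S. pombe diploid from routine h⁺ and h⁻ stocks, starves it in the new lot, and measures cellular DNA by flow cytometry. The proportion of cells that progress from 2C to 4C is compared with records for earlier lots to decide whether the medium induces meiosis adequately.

Such a test requires cells that are uniformly able to respond. An ade6-complemented diploid does not provide them, because part of the culture expresses a single mating type and part mates. The former should linger at 2C and make good medium look poor, whereas the latter raises the apparent DNA content.

Build the tester from prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 strains, which cannot switch. Each mat1 allele must have its own linked resistance gene, such as natMX or hphMX. Mate the pair overnight on malt extract agar, then select on yeast extract agar with the two drugs together. Grow a fresh colony in nitrogen-containing minimal sporulation medium to OD600 0.3–0.5. Divide the culture between the new lot and a trusted lot, washing three times and resuspending at 0.5.

Compare profiles after excluding clumps, and look for sporulation without mating by 24 hours, since 4C content alone does not prove meiosis. The error in conventional testers is not well quantified. Fluorescent map3 and mam1 promoter reporters will show how many cells express both types.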